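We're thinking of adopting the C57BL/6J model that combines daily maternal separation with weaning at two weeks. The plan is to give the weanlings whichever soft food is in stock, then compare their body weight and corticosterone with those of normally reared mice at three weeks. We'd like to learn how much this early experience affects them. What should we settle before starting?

The phrase "whichever soft food is in stock" leaves part of your treatment to chance. In this model, recovery gel alone gives underweight pups with elevated corticosterone at three weeks. Moistened complete chow gives values near those of normally reared mice. A change in supplies could therefore create or erase your result.

First, pick the diet for your goal. Chow preserves growth, with little or no hormone rise. DietGel Recovery alone gives a rise, which you should report as diet-dependent, and needs humane endpoints suited to underweight pups.

Second, record the product, formulation, amount, feeding window and any chow access, and repeat them in every cohort.

Third, estimate the difference on that diet. Allow roughly 16 × (SD/difference)² litters per group for 80% power at two-sided α = 0.05, where SD describes litter means. Never carry a gel effect into a chow calculation.

Finally, separation's own contribution is unproven, so include unseparated pups weaned early onto the same food. Since your interest is the experience itself, use moistened complete chow for both early-weaned groups, and order enough for the whole study.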